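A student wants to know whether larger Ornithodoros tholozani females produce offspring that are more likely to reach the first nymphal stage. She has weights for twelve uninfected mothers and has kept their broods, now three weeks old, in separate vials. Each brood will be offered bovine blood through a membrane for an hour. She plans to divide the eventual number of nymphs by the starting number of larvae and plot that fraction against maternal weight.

A low fraction would be read as poor offspring quality, when it could simply mean that the larvae never ate. Consider how a nymph comes to be counted. A larva must engorge and then moult, so:

Nymphs / larvae exposed = (engorged / exposed) × (nymphs / engorged).

On a membrane, the first factor depends on attachment, and these larvae appear too small to attach readily. If that factor is near zero, so is the product, however healthy the brood. The meal must therefore be available without attachment. Because the larvae can survive and engorge while submerged, the solution is to immerse them in blood overnight.

1. Keep the broods in darkness at 25°C and 80% relative humidity, and use them 14–32 days after hatching.
2. Obtain heparinized bovine blood that is no more than a week old and PCR-negative for Borrelia.
3. Put five siblings directly into 100 µL in a 1.5 mL conical microcentrifuge tube, and leave it overnight in a 35°C water bath.
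4. Draw off the blood, wash the larvae three times in phosphate-buffered saline, and dry them on tissue.
5. Give each engorged larva its own tube, with two lid holes covered from inside by breathable tape, and return it to the holding conditions to moult.
6. Offer unfed larvae another meal after a week, recording it separately.

The equation also dictates the scoring. Report engorgement and deaths out of all larvae exposed, and moults out of those engorged. A brood that feeds poorly can then be distinguished from one that develops poorly.

The best immersion time is unknown, so try a few tubes first and note the hours. Once they yield nymphs, use the same duration for every brood. Any relationship with maternal weight will apply to these feeding conditions, which are workable but not known to be optimal.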